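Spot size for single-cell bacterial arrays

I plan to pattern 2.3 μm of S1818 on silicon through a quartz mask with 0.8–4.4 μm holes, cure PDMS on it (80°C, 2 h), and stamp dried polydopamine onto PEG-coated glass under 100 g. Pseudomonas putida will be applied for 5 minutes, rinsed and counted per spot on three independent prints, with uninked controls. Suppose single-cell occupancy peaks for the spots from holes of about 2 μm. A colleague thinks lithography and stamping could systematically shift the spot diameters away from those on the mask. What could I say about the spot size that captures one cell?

The bacteria encounter a spot that is several transfers removed from the mask, so I need to ask how much its diameter could drift. A shift of 0.1 μm would hardly matter. A shift of 0.5 μm on a 2 μm spot would change its area by roughly half, which matters for a rod a little under 1 μm wide and about 2 μm long.

I start with the lithography. S1818 is a positive resist, so the mask holes become wells and then PDMS pillars. With near-ultraviolet light passing through 2.3 μm of resist, the diffraction scale is roughly 0.7 μm, and any mask gap increases it. Exposure, development and sloping walls could readily shift the pillar tips by several tenths of a micrometre. The smallest holes may not clear to the silicon at all, so the error need not be constant across the series. PDMS shrinkage, at a percent or two, is negligible by comparison.

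Then I consider the stamping. A 100 g load on an assumed 1 cm² stamp gives about 10 kPa, but if pillars cover only a few percent of the area, they bear a few hundred kPa. Against a modulus of roughly 2 MPa, that could compress them by a tenth or more and broaden the contact. Dried ink should spread little, but it would record that deformed footprint. Three prints from one master would share these biases, and uninked controls would not reveal them.

I think the colleague is right, because the likely shift is large enough to matter. I could say that 2 μm mask holes give the best single-cell occupancy with this process, but not that a 2 μm spot captures one cell. My guess is that the spots will be larger than the holes, although the direction and amount need measuring. I would image the printed polydopamine by atomic force microscopy for each hole size and print, then report occupancy against measured diameter.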